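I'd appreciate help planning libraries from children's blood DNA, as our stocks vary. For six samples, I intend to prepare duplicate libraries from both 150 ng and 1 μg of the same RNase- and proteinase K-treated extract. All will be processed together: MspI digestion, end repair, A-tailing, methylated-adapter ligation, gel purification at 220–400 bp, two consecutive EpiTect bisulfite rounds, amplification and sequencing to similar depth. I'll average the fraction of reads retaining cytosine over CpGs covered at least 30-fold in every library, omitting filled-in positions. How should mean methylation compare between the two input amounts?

I start from the fact that both inputs come from the same extract, so their true methylation and blood cell composition are identical. MspI cuts regardless of methylation at its internal CpG, and the shared gel window should select the same fragments. Restricting the average to CpGs covered in every library removes most differences in representation, while omitting filled-in positions removes the artificial signal from end repair.

Could incomplete conversion separate the groups? Any unmethylated cytosine that survives will read as methylated, and more concentrated DNA can reanneal more readily. But even 1 μg is within EpiTect's capacity, and only a small fraction of it remains after size selection. The DNA is also deproteinized and converted twice. If roughly 60% of the calls should be unmethylated, a two-point rise in the mean would need over 3% additional conversion failure at one input. I'd expect total failure of roughly 1% or less in both, which non-CpG cytosines can confirm in blood.

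I also wonder whether gel losses and two bisulfite rounds leave too few molecules from 150 ng, since thirty reads need not represent thirty original templates. That amount starts at roughly 45,000 haploid genome copies, so even 1% recovery leaves hundreds per locus. Poorer recovery would make individual CpGs noisier, but that noise largely cancels over many sites. Extra PCR cycles could slightly favour one methylation state, although most CpGs are nearly fully methylated or unmethylated, leaving little room to move an average of per-site fractions.

I therefore expect essentially the same mean methylation from 150 ng and 1 μg, probably within roughly one percentage point and comparable to the differences between duplicates. The 150 ng libraries may be somewhat less complex, but I would go ahead as planned.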